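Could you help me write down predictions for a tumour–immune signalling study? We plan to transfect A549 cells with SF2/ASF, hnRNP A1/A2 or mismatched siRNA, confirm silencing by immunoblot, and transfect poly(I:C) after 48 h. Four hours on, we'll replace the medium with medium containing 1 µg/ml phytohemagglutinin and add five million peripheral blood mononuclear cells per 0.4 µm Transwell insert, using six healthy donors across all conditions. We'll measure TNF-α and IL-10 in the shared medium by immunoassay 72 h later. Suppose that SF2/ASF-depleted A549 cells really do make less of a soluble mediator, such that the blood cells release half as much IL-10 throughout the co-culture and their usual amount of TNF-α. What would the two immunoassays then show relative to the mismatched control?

A 0.4 µm Transwell membrane keeps the two cell populations apart while letting soluble molecules pass. Mediators from the A549 cells reach the blood cells, phytohemagglutinin activates the T cells with help from monocytes, and the resulting cytokines accumulate in the shared medium. Each immunoassay reports what is present at 72 h, whichever cells made it.

That raises the question of whether the stimulated A549 cells could add enough TNF-α or IL-10 to blur the result. They would have to rival the output of five million activated mononuclear cells, which, as a rough estimate, yield hundreds to thousands of pg/ml of each. A549 cells respond to transfected poly(I:C) mainly with interferons, IL-6 and chemokines. They release little TNF-α and little or no IL-10, and phytohemagglutinin does not activate them as it does T cells. The medium change also removes whatever they secreted in the first four hours. Even if they supplied a generous 10% of the control IL-10, and the same amount after knockdown, a true halving would read as 0.55 of control instead of 0.50. That is too small to alter the prediction.

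The SF2/ASF-depleted co-cultures should therefore show about half as much IL-10 as the mismatched control, with TNF-α essentially unchanged. Because the reduction holds throughout the co-culture, it will carry through to the accumulated concentration at 72 h, and the ratio of TNF-α to IL-10 will roughly double. Your supposition makes no prediction for the hnRNP A1/A2 arm.

Absolute concentrations may differ severalfold between donors, but all six contribute to every condition, so express each result relative to that donor's own mismatched control. Those paired ratios should cluster around 0.5 for IL-10 and 1.0 for TNF-α.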